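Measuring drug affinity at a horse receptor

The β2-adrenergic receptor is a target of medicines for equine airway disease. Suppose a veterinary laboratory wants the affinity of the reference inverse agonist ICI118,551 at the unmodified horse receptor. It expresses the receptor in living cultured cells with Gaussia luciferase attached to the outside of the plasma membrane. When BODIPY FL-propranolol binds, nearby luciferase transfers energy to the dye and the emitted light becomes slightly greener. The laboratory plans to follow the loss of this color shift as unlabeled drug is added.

The most consequential choice in this bystander BRET experiment is the incubation temperature. The color shift reports the density of bound tracer, so it measures occupancy only while the surface receptor population stays constant. Dominant-negative dynamin seems to guarantee this by blocking endocytosis, yet it does nothing to stop incoming receptors.

At β2 receptors, two hours at room temperature allows low concentrations of ICI118,551 to increase the signal before higher ones displace the tracer. A sigmoid cannot describe that shape. Spending the two hours on ice restores an ordinary curve. The drug may draw additional receptors to the surface, but this remains a hypothesis.

The behavior is documented for just one receptor and competitor pair, and several other receptors, including AT1 and EGF receptors, behave normally at room temperature. A new species variant should therefore be examined at both temperatures.

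Begin by transfecting receptor, luciferase and dominant-negative dynamin plasmids at approximately 20:1:5. Good receptor expression matters because the full tracer response is only around 0.01–0.03 BRET units. Prepare duplicate plates in HEPES-buffered saline with 300 nM tracer and graded competitor, including tracer-free, tracer-only and saturating-competitor controls. Leave one on ice and one on the bench for two hours. Add 5 µM native coelenterazine and measure the 530/480 nm ratio without washing. A reader at 27 °C is acceptable if the cold plate is read promptly.

Next, subtract the tracer-free ratio and set tracer alone to 100%. Examine the lowest doses before fitting, and never remove a reproducible overshoot or force the plateau through it. An overshoot that vanishes on ice points to a cellular response, and the cold data should be used. One that persists requires a test for optical interference in cells lacking transfected receptor.

Finally, fit a monotonic decline to a one-site model and apply Ki = IC50/(1 + [tracer]/Kd), using the horse receptor's Kd at the matching temperature. Since cooling slows binding and may shift affinity, establish that longer incubation gives the same IC50, and state the temperature.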